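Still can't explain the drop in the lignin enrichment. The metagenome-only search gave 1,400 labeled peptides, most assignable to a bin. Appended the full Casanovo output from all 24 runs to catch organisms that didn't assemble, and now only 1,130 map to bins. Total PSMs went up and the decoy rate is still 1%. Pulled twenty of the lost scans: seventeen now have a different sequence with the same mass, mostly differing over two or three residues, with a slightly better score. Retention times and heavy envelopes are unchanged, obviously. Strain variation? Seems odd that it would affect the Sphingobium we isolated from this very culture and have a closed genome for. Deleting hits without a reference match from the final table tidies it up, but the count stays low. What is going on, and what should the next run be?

Casanovo's near misses are almost certainly displacing the correct reference peptides. Where fragmentation is incomplete, several same-mass sequences fit, and one predicted from that very spectrum can score slightly better by explaining a noise peak. It then fails to map to a bin. Decoys don't reveal this because they model random matches rather than nearly correct ones, and deleting hits afterward doesn't give the scans back to the runners-up.

That fits seventeen of your twenty scans. The other three may have fallen below a stricter cutoff in the larger search, so check their q-values. Strain variation is unlikely, as it would usually change the mass and shouldn't be widespread in your own isolate.

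Make the next run a staged search with strictly filtered predictions:

- Search the metagenome, the closed Sphingobium genome and contaminants with your original settings at 1% FDR, and lock those assignments.
- Filter the Casanovo predictions to scores above 0.99, at least seven residues and a matching precursor mass, favoring unlabeled runs if you have them. Near misses also compete with correct peptides from unassembled organisms, so a strict cutoff can gain more than it discards.
- Remove predictions that match the reference with I and L treated as equal, or differ only by a same-mass stretch of two to four residues. Allow for deamidation too.
- Search only unassigned spectra against what remains, with cleavage disabled and its own decoys and FDR. Report these separately, since that FDR will still be optimistic.
- Rerun the isotope analysis on the merged identifications with the full MS1 data.

Try two or three runs first. The lost scans should revert, and the full set should return to about 1,400 labeled peptides, with de novo finds on top. If you need a single search, use the pruned database and prefer the reference on near ties unless distinguishing fragments support the alternative.

The best Casanovo cutoff depends on your data, so try several and keep the one giving the most labeled peptides that occur in at least two samples and match plausible organisms. Search afresh each time, since filtering old hits can't show the recovered matches.

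Put the extra peptides through Unipept and require several specific ones before claiming an unassembled organism. If little survives, keep the metagenome result as your main analysis.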